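A mixture that has not been stabilised drifts from its starting materials towards their products. In mouse blood awaiting centrifugation, most of the plasma arginine can disappear within a couple of hours, even on ice. The enzyme arginase is probably responsible, since its product, ornithine, rises at the same time.

The drift can also occur without enzymes. Arginine bearing two hydroxyl groups decays in stored assay extracts, probably into compounds bearing one, which may then be misread as steps in its formation. In both settings, delay changes what is there to be measured.

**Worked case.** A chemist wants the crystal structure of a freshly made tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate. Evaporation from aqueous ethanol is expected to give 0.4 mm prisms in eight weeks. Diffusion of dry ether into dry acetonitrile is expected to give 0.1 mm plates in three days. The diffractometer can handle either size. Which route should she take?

The routes differ in how long the compound stays with a potential reactant. Prolonged contact lets even slow reactions go far. The evaporating solution is thus comparable to the unspun blood, and the prisms may contain its equivalent of ornithine. She could obtain excellent data on a product and publish it as the parent.

For this salt, the vulnerable part is the CF₃ group, which can change into a carboxylic acid during weeks in ethanol and water. Evidence is limited, and no safe holding time is known.

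She should try the quick, dry route, which ought to favour the parent but is unproven. If she falls back on the prisms, she must identify the group before treating it as disordered. High-resolution mass spectra of the liquor and washed crystals should reveal conversion as a decrease of 23.998 Da from the original solid. With the terminal atoms omitted, two difference peaks about 123° apart on a planar carbon indicate carboxyl, and should be refined as oxygens.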